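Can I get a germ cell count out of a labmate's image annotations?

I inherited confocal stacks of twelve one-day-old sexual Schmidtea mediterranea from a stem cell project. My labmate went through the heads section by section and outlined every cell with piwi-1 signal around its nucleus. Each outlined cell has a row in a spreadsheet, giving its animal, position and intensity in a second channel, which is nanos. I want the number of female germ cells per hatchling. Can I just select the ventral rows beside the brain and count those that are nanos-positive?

Yes, counting the nanos-positive rows is the right approach.

A nanos count goes wrong in hatchlings when it is drawn from all the cells in that region. More than half of the nanos-positive cells there lack piwi-1 and are probably somatic, so including them inflates the female total. However, a cell entered your spreadsheet only if it had piwi-1 around its nucleus. The troublesome cells never received a row, and your nanos filter simply separates the germ cells from the neoblasts. Because the outlines were drawn in individual sections, you also avoid the false overlaps that projections create.

You can proceed as you intended.

1. Define the ventral region beside the brain using the same landmarks in every animal, with the eyes outside the boundary. Make sure that each stack covers this region on both sides.
2. Keep the rows whose coordinates fall inside it.
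3. Choose a nanos threshold against the background in that channel, and apply the same rule to all twelve animals. Look at some cells just above and below the cutoff to see that the calls agree with the images.
4. Check that a cell spanning several sections appears only once, and merge any duplicates.
5. Count the positive rows for each hatchling, adding the two sides together.
6. Show all twelve totals with their mean and spread. Your sample size is the number of animals, however many cells were outlined.

Do not scale the totals down. A correction for somatic cells belongs only on counts that contain them, and here it would discard real germ cells. You have no need for an additional stain either. When you write this up, describe how your labmate chose the cells to outline, so that readers know the reported cells express both transcripts.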